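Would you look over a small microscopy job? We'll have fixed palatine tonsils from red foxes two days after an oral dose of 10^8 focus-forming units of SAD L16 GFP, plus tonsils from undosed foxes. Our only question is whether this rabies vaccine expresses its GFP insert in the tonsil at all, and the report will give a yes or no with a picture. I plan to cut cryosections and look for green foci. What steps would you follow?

Make sure that any green you see is really GFP, by comparing it with undosed tonsil prepared and imaged in the same way. Fixed tissue has fluorescence of its own, and mistaking that for reporter is the main way to get a false yes.

Searching by green would need more thought if you were counting infected cells or following them over time. Some cells in this tissue stain for viral nucleoprotein with no detectable GFP, so such counts could come up short. But you're asking only whether the insert is expressed. Any true green focus answers that, however many other cells are dark, and your plan is fine.

1. Process dosed and undosed tonsils together, with the same fixation, section thickness and mounting medium. Protect the slides from light.
2. Cut at several levels through each tonsil, since a single section can miss small foci. Add a nuclear counterstain so you can recognise cells.
3. View the undosed sections first. Choose an exposure and a threshold above their background, and leave both unchanged for the dosed tissue.
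4. Scan the dosed sections in the green channel, paying particular attention to the epithelium.
5. Examine each candidate at higher magnification. Look for signal that follows cell shapes, and disregard folds, torn edges and dust.
6. Look at the same spot through a red filter. Autofluorescent granules often glow in several channels, while GFP should be mainly confined to green.
7. Save a picture of a convincing focus next to a control field, with matching display settings and a scale bar.

If the first sections show nothing, cut further levels before reporting that expression wasn't detected in the tissue sampled. If you find a cellular green focus that passes these checks and has no counterpart in the controls, report that the vaccine expresses its insert in fox tonsil.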